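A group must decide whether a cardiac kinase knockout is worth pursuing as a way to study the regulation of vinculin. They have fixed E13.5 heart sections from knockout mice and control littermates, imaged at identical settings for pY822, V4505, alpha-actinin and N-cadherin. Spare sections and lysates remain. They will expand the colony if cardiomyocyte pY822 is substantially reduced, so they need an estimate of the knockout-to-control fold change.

Start by splitting phospho-signal per unit myocyte area into A, which coincides with V4505, and B, which does not. In developing mouse heart B is the larger term, because pY822 lies mostly in cytoplasmic puncta that this monoclonal does not detect. Epitope concealment by a shape change is one possible explanation.

With k denoting knockout and c control, the desired fold change is

F = (Ak + Bk)/(Ac + Bc).

Measuring only vinculin-positive pixels gives Ak/Ac. This equals F only if both pools change proportionally, which we cannot assume. If the knockout removed the puncta while sparing A, that estimate would be one, and the group would abandon a line that had lost most of its signal.

It follows that the measurement must include both terms. Fill cell outlines drawn from alpha-actinin and N-cadherin, average background-subtracted pY822 within them for each embryo, and divide the knockout mean by the control mean.

Before deciding, validate the puncta against Y822F tissue or, more tentatively, with phosphatase and an independent phospho-antibody. Confirm the direction of change using phospho/total bands from denatured lysates.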